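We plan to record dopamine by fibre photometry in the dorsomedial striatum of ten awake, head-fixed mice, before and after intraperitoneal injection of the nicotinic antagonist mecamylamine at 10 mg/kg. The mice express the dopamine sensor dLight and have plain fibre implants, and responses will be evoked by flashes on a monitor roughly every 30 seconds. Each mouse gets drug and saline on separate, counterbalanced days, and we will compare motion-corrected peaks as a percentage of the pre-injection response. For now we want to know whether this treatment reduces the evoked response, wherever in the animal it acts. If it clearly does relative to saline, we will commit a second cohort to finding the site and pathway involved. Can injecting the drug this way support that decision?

At 10 mg/kg, mecamylamine should block autonomic ganglia as well as central nicotinic receptors, so it may alter pupil size, eyelid position, blood pressure and arousal, and it could also act in the retina. Any of these might reduce the dopamine response to a flash without involving striatal receptors. That would undermine a claim of local action, but you are asking whether the treatment works anywhere in the animal. These are all candidate routes for your second cohort to distinguish.

What could mislead you is a smaller optical peak with no change in dopamine. Bleaching, habituation and injection stress also occur on saline days, so your comparison accounts for them. Counterbalancing deals with order, and normalising to the pre-injection response handles daily differences in fibre coupling.

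Saline does not reproduce the drug's vascular effects, and haemoglobin absorbs both excitation and emitted light. However, a sustained change in absorption scales the baseline and transient together, so it largely cancels in ΔF/F. Flash-evoked vascular responses develop over a second or more, mostly after the brief dopamine peak. Neither is a good candidate for producing a clear reduction. The mice may also move less on the drug, but you are correcting for motion and they are head-fixed. As for the sensor, dLight is built from a dopamine receptor, so its response does not depend on the nicotinic channels being blocked.

Delivery suits the question too, since mecamylamine readily enters the brain and an intraperitoneal injection reaches central and peripheral sites without disturbing the tissue under the fibre. About twenty flashes per ten minutes, in ten mice serving as their own controls, should be enough to reveal a substantial effect.

Go ahead with the injections as planned. A clear reduction relative to saline would justify committing the second cohort to finding the site and pathway.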